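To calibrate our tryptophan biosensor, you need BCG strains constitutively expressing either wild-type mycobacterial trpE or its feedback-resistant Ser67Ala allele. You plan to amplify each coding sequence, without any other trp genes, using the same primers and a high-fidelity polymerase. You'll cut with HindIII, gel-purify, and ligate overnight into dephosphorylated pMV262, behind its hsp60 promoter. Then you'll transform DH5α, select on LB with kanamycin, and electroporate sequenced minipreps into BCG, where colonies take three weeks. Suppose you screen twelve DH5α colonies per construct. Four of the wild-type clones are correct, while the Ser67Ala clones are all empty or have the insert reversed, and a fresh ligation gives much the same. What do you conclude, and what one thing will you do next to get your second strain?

The two inserts share primers, enzyme, purification and vector, and the wild type gives four correct clones in twelve. That argues against bad HindIII ends, phosphatase carryover or damage during gel purification. Reversed mutant inserts show that this fragment ligates too, and its identical ends should go in either way. One unlucky dozen is possible, but two make chance a poor explanation.

So something probably removes the forward clones after ligation. The hsp60 promoter is there for BCG, but it also drives expression in E. coli, where this vector has a high copy number. DH5α is therefore being asked to live with the enzyme as well as copy its gene.

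Leaving out the other trp genes does not make that enzyme inert, since TrpE can make anthranilate from chorismate and ammonia without its glutamine-hydrolysing partner. LB, meanwhile, supplies tryptophan, which should restrain the wild type while leaving Ser67Ala running. That could drain the chorismate needed for folate and quinones, or build up anthranilate. Kanamycin is common to both constructs and would not by itself explain the dependence on allele and orientation.

My reading is that expressed Ser67Ala is selected against in DH5α, though the metabolic cause is only an inference. Supplementing the plates would be a bet on that particular cause. Screening many more colonies risks finding a rare forward clone that survived through a damaged promoter or coding sequence. An inducible promoter would spoil the match to your constitutive wild-type strain.

Nothing in the final strain requires passage through E. coli, however. BCG carries this replicon at much lower copy number, so failure in DH5α need not predict failure there. Ligations transform less efficiently than minipreps, but you need only one correct colony.

I would scale up the Ser67Ala ligation and electroporate it directly into BCG. Desalt it thoroughly, since ligase buffer promotes arcing, and verify colonies by sequencing an orientation-specific PCR product covering the promoter and entire insert. I am fairly sure you are seeing counterselection, and think this route is more likely than not to deliver the strain in one round.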